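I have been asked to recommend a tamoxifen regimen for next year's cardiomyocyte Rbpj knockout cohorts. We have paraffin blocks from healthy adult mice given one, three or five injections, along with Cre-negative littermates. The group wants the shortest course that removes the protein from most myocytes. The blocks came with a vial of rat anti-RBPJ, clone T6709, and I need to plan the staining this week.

My recommendation depends on undeleted nuclei staining. T6709 appears to follow Notch activation, leaving resting heart almost blank despite the RBPJ there, so even an inadequate course could look sufficient. I will order a total-RBPJ antibody, Cell Signaling's rabbit monoclonal D10A4. For each regimen, I will calculate loss as 1 − (positive fraction of knockout myocyte nuclei ÷ positive fraction in controls). Labs' experiences with these clones differ, so I will first try both on littermate sections and require clear nuclear staining before ranking any doses.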